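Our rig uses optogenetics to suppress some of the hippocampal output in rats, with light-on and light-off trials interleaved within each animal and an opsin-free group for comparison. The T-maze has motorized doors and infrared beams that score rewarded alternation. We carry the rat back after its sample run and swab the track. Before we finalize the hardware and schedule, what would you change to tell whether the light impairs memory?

Add a fourth matching arm and a turntable. Partial suppression by light also leaves room for compensation, and swabbing cannot stop rats recognizing a particular door or sensor bracket. Alongside stationary sessions, run sessions in which you spin the empty maze between sample and choice, unpredictably mixing 90° and 180° in both directions. Always launch from room south with north shut, and program rewards by room coordinates. The purpose is to make every maze-bound cue uninformative, since carried rats use body turns poorly anyway. Give at least four light-free rotation sessions first, then test opsin-by-light interactions in each version.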